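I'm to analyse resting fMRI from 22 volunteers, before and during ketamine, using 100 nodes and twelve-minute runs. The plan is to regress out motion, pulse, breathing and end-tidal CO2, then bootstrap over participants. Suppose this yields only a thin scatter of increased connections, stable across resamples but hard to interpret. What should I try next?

More resampling is tempting, but every resample inherits one processing decision. Repeats can't reveal an error that they all contain. Simulations of ring-shaped peptides can settle repeatedly on the same wrong shape because each run meets the same energy barrier, and it takes a different protocol to expose that.

My shared decision is the clean-up. Ketamine alters physiology, and probably adds spatially patterned artefacts that survive regression and pass for coupling. I could be reporting those while missing decreases.

In fact, ketamine's predominant effect can reverse, from mostly increases after physiological or tissue regression to mostly decreases once noise is removed by independent component analysis (ICA). Good recordings won't protect me. I'll run spatial ICA on each run, inspect the noise labels in both states, and compare pipelines with and without those components, keeping motion terms throughout. I'll also add phase-randomised copies of the ICA and physiological regressors to a tissue-signal model. If that reproduces the ICA result, I'll suspect signal loss from sheer regressor count.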